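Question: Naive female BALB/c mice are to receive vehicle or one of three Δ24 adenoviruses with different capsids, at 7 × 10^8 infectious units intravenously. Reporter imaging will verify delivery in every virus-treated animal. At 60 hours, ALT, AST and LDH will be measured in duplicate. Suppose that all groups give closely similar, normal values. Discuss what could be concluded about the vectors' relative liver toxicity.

Model answer: Failed injections might explain normal values, but imaging would expose them. The real limitation is that all three markers come from the same time. Agreement among simultaneous measurements cannot exclude an event that has already ended, because all may have returned to baseline together.

Sixty hours lies within the window for injury linked to viral gene expression. It is too late for the early enzyme rise that accompanies Kupffer cell death, probably caused by incoming capsids. Since the capsid is exactly what differs here, vectors of unequal toxicity could appear equally safe.

The result would show only that no enzyme elevation was detectable at 60 hours. A comparison requires bleeding every group at both about 12 hours and 48–72 hours, measuring all three enzymes. Each time should be analysed by one-way ANOVA, with Dunnett's test against vehicle or Tukey's between vectors. Evidence for an early-only pattern is limited, and other labs find late injury, sometimes severe. The investigators should therefore check their own system at 6, 12, 24, 48 and 72 hours, and retain a bleed in each window.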